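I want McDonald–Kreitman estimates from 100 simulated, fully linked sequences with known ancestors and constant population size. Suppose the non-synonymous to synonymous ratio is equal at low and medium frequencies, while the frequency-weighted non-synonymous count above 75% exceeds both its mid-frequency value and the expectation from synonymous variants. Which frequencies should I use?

Choosing a window means throwing data away, which biases a result if the rejected portion holds something the remainder lacks. In linked genes, that can be the trace of weakly deleterious mutations fixed by sweeps. Losing it inflates estimated adaptation.

This requires a supply of such mutations, which would show as a raised ratio among rare variants. Yours is flat. Together with your high-frequency surplus, that indicates clonal interference, in which competing beneficial mutations linger near fixation. Including them would inflate the non-adaptive baseline and hide real adaptation.

Use the ordinary 15–75% window. Count non-synonymous and synonymous polymorphisms within it as PA and PS, then calculate adaptive substitutions as kA − kS × PA/(PS + 1), where kA and kS are the corresponding divergences.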